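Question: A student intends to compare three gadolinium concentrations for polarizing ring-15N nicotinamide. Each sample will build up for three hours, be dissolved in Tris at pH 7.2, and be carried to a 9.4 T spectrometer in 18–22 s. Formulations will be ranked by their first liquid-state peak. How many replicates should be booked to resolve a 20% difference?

Model answer: The quantity being compared must pass through an unobserved interval before it is read. If decay in that interval is fast, little remains, and small differences in timing outweigh real differences in starting value. Replication cannot restore a signal that has gone.

Here the interval is spent at low field, where neutral nicotinamide has an indirectly estimated T1 near 2.5 s, perhaps owing to proton exchange. Less than 0.1% would typically arrive, and the four-second spread would change that remnant about fivefold. The student would be ranking noise or walking speed, so no number can yet be justified.

The transfer should first be moved to pH 12–13. The ring pKa of 3.35 is misleading, since T1 is considerably longer at pH 13 than at pH 8–9. The solvent should be ordinary water with 40 mM Tris, 0.2 g/L EDTA and about 0.15 M NaOH, adjusted to pH 13. No protective additive or transfer magnet should be required. D2O cannot salvage the neutral design and may lower T1 and polarization in the alkaline one. Because laboratories report differing outcomes, the student should pilot three or four alkaline shots of one formulation, verify final pH and signal survival, and calculate the replicate number from their scatter.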